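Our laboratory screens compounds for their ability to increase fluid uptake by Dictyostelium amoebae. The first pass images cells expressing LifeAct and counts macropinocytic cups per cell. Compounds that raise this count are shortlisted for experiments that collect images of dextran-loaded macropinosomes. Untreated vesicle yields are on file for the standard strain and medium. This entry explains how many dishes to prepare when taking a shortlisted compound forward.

1. Treat each hit as evidence about cups only. Cup number is initiation rate times lifetime, while vesicle output is initiation rate times the fraction that close. A compound that stalls closure can therefore score well. In intact Hydra, gadolinium enriches cups with no detectable gain in filled vesicles, although your compound may raise both.
2. Calculate dishes as target vesicles divided by untreated vesicles per dish, matching strain, medium and imaged area. Prepare that many for treatment too, because wrongly assuming a doubling leaves you with half your target.
3. Pulse treated and untreated cells with dextran in parallel, wash, and count retained vesicles. Use at least three independent cultures and nest cells within cultures in the analysis. Reduce dishes only if this shows a gain, since it measures the stage you need.
4. Check the first treated batch so that a shortfall appears early. If cups and cargo disagree, film actin and dextran fast enough to follow individual cups, and score the fraction leaving filled vesicles. Use a pH-insensitive dextran so that altered acidification cannot hide them.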